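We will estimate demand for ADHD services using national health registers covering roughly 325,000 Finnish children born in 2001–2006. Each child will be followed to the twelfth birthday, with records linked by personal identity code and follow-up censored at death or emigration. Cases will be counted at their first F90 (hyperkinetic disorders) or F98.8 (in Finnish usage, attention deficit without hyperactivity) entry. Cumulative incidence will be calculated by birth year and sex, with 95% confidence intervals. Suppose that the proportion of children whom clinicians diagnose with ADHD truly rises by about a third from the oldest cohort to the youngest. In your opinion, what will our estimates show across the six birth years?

Each birth year contains about 54,000 children. Taking a rough cumulative incidence of 3% rising to 4%, cases would increase from about 1,600 to 2,200. Each estimate would carry a 95% margin of roughly 0.15 percentage points, against a rise of a full point. Incidence this low is nowhere near exhausting the children at risk, and all cohorts are followed to the same age.

One concern is that F98.8 internationally also covers problems such as nail-biting and thumb-sucking. In Finland, however, it denotes inattentive ADHD, so omitting it would lose real cases. Even if unrelated conditions added a steady 0.3 points, a generous allowance, the comparison would become 3.3% against 4.3%, reducing the ratio only from 1.33 to 1.30. Halving the apparent rise would require as many false cases as true ones in the oldest cohort, which is implausible with this coding practice.

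The estimates should therefore climb across the six birth years, ending roughly a third higher in 2006 than in 2001, with clearly separated intervals at the extremes, although adjacent years may overlap. Boys should have substantially higher incidence, while the trend in girls will be less precise because there are fewer cases.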